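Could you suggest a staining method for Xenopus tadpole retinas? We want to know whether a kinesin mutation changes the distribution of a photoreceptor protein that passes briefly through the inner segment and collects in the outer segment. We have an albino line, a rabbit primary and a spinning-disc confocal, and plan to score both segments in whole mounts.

Pigment is the usual worry in eyes, but your albinos take care of that. I would think instead about measuring both a thoroughfare and a depot. Material in passage can be too scarce to register in any sample, while even poor delivery eventually fills the depot. Your inner segments might therefore all look empty and your outer segments all bright, making the mutant seem normal.

In zebrafish hair cells, a fluorophore-conjugated secondary shows Cdh23 in bundles but misses the cell-body pool even in wild type, hiding its loss in myo7aa mutants. Seeing it takes amplification. For your protein this is only a suspicion, so compare both methods on wild-type retinas. To amplify, use biotinylated anti-rabbit at 1:250 overnight, avidin-biotin-peroxidase complex for 25 minutes, then fluorescent tyramide at 1:50 for 20 minutes. Include no-primary and target-deficient controls. If specific inner-segment signal appears only with tyramide, score that compartment in identically amplified retinas, and outer segments in a conjugated set.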